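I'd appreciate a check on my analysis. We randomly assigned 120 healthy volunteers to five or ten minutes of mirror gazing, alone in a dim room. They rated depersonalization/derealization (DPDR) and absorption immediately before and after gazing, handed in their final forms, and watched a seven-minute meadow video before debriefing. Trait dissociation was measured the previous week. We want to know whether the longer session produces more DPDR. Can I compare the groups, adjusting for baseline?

Yes, that analysis fits. A nature video causes trouble when it serves as the comparison condition, because passive, solitary viewing in dim light can raise DPDR and narrow the gap between groups. Your volunteers saw the meadow after handing in their last ratings, so it cannot have affected any score. Your question concerns two gazing durations, and you randomized exactly those.

Fit the ordinary regression: final DPDR = intercept + duration group + baseline DPDR + trait dissociation, with a coefficient for each predictor. Code five minutes as 0 and ten minutes as 1. The group coefficient is then the adjusted extra DPDR produced by the longer session. Report it with its 95% confidence interval, alongside each group's means before and after gazing.

Look at the residuals, since DPDR ratings often bunch near the bottom of the scale, and bootstrap the interval if they are badly skewed. Analyze absorption the same way as a secondary outcome. You need no additional arm to learn which session produces more DPDR.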